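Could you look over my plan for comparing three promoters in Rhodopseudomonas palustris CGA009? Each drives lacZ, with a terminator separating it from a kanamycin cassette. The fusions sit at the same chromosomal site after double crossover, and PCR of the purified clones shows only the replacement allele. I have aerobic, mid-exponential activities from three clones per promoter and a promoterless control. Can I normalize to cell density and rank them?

Ranking by activity per cell density is standard, and its flaw is assuming equal gene dosage. That matters with replicating plasmids in CGA009, where kanamycin holds pBBR1-mRFP but can leave lacZ or RSF1010 constructs below one copy per chromosome. There I would default to gentamicin and check killing and copy number.

Your fusions, however, are chromosomal and fully segregated, so every daughter cell inherits one regardless of selection. Keep your strains. Divide each reaction rate by culture density and sample volume, subtract the promoterless value, and rank the means, showing variation among clones.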